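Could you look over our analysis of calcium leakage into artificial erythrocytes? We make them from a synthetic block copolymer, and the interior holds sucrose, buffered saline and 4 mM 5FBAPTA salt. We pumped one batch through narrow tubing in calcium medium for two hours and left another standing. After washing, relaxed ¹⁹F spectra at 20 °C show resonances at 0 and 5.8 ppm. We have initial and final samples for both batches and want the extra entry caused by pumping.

Most people would begin by taking the bound resonance as a share of the total area, and you should do just that. The calculation runs low in natural erythrocytes, where a protein, most likely hemoglobin, appears to hold some of the calcium complex in a form too broad to see at 20 °C. Recovering that portion takes washing, lysis and acquisition at 37 °C. Your particles consist of polymer, sugar and salts, so the protein responsible is absent and your present data are suitable.

For each sample, integrate the free resonance, F, and the calcium-bound resonance, B, using the same phasing and baseline procedure. Multiply B/(F + B) by 4 mM to obtain chelated calcium per liter of interior volume, provided the particles have retained their chelator. Subtract each batch's initial value from its final value and divide by two hours.

The pumped rate minus the standing rate is the net entry due to pumping. Repeat with independent preparations to estimate the uncertainty, and report the result without any upward adjustment.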